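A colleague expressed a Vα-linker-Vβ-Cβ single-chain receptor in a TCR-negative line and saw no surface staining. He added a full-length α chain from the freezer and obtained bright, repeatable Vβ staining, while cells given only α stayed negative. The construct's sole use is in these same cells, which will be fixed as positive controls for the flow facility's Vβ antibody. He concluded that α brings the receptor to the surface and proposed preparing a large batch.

Go ahead and prepare the batch. Rescue by a lone α misleads when it is used to predict mispairing in T cells, where β chains and a supplied Cα would compete. Here the tested cells are themselves the finished product, and their only job is to display Vβ. His controls support that conclusion, and it makes no difference to this use whether α lends its constant domain or also replaces Vα. Competition tests and a silenced receptor would not change the decision. He should simply confirm that staining survives fixation and storage.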